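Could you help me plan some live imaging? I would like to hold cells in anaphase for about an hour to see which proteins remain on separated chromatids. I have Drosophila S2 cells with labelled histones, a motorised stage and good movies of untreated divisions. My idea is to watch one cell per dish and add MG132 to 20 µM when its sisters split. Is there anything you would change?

I would add the drug much earlier. Your timing suits human U2OS and RPE1 cells, but S2 cells would lose their cyclin B and exit before inhibition took hold. They need a head start longer than you can judge by eye, so work with a group.

Save the positions of many metaphase cells, with no preference for those about to split. Image them once, add MG132 to 20 µM, and note the time. Leave it in and revisit every position about every five minutes for at least an hour.

**Keep the cells whose anaphase begins about 30–60 minutes after dosing.** Expect earlier ones to finish mitosis and the remainder mostly to stall in metaphase. Reserve at least two hours after addition.

A successful cell keeps its chromatids separated and condensed long after controls have rebuilt nuclei. Judge this from the entire movie, since chromatids can regroup, and compare protein localisation with your untreated divisions. Evidence for the window is thin, so check outcomes against onset times in your first dish.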